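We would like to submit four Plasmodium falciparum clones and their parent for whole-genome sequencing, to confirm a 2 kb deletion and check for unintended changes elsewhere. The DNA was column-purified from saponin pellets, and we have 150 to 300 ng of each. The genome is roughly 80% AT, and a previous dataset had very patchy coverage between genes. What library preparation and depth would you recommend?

We recommend PCR-free libraries with 150 bp paired-end Illumina reads, since amplification bias against AT-rich intergenic DNA probably caused your patchy coverage. Your amounts suit KAPA HyperPrep without amplification, using DNA sheared to 400 to 500 bp.

Aim for 60 to 100-fold coverage, about 8 to 10 million read pairs per sample, and process the parent identically. Confirm the deletion through both lost coverage and junction-spanning reads, then call variants and copy number changes against the parent in the core genome.

Please check concentrations by Qubit first, as NanoDrop often overestimates these preparations. If any sample falls below 100 ng, extract more or use four to six KAPA HiFi cycles for all five.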